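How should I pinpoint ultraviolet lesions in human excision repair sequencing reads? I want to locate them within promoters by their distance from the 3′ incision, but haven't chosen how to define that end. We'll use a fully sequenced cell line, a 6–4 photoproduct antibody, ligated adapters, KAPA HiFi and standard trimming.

Genetic variants might seem the main hazard, but you have your line's genome.

Your landmark, however, is read after processing, and reactive processing can create lookalikes of natural features. In strand-specific chromosome staining, strong acid fixation of fly testes gives false signal, probably by adding DNA breaks that an enzyme treats like the intended ones.

Here the counterfeit is an end. KAPA HiFi can amplify fragments missing their 3′ adapter, probably by mispriming on insert bases matching its start. Trimming removes them, leaving a false downstream motif and an end too close to the lesion. Counting back would put the damage too far upstream.

First pull the three genomic bases after each read, on its own strand. Check by read length whether the adapter's opening triplet exceeds chance, particularly at 20–24 nucleotides. If so, discard matching reads at all lengths, since their real ends are unrecoverable, and measure back from the surviving ends to get a window of a few bases, not an exact position, because genuine lesion-to-cut distances also vary.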